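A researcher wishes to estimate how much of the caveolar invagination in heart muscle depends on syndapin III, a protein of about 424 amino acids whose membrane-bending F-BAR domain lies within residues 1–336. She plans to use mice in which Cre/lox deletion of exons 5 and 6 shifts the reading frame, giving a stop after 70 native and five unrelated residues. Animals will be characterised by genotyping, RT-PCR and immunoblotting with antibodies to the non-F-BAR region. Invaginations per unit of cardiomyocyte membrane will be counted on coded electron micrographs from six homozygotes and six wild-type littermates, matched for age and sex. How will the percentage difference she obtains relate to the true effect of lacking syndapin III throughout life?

The comparison measures the effect of lacking syndapin III provided that the allele removes its function and the two groups are otherwise comparable.

The main question is whether the altered gene could still make something useful. Residual activity would preserve some invaginations and make her underestimate the protein's contribution. However, the predicted product has only 70 native residues, about a fifth of the region containing the F-BAR domain. That domain bends membranes as a long dimer of bundled helices, which such a short piece cannot form. The fragment also lacks the C-terminal SH3 domain, and the early stop is likely to trigger nonsense-mediated decay of the transcript. It is therefore very unlikely either to work or to interfere appreciably with other proteins.

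Her antibodies would miss this fragment, but that matters little given its size. A longer product, made by splicing back into frame or restarting translation downstream, would be expected to carry the non-F-BAR region and appear on the immunoblot, while RT-PCR checks for unexpected splicing. The allele can reasonably be treated as a null.

Matched littermates control for age, sex and genetic background, coding the micrographs prevents scoring bias, and counting per unit of membrane allows for differences in cell size. Any compensation by other syndapins during development is part of the effect of lifelong absence, which is what she wants to measure. With six animals per group there will be sampling uncertainty, so she should calculate a confidence interval using the mouse as the unit of replication.

The percentage reduction she obtains should be a fair estimate of the true effect of lacking syndapin III throughout life, differing from it by ordinary sampling and measurement error, with no expected systematic overestimate or underestimate.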